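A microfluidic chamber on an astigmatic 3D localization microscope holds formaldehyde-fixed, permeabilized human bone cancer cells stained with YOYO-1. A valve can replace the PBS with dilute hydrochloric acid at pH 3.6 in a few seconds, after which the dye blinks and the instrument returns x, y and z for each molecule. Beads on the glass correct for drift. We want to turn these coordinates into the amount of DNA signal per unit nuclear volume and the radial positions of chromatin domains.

Start from what a coordinate represents. The dye reports DNA's position after the solution has changed, and beads on the glass reveal nothing about movement within a nucleus.

Let the original volume be V and the fraction remaining be f. For N localizations, the density being imaged is N/(fV), and uniform contraction turns a radius r into r × f^(1/3). Osmotic reasoning suggests that f exceeds 1 in dilute acid. In fact, a fast drop to pH 3.6 can bring f to roughly 0.6 within ten minutes. Density then rises about 1.7-fold and radii fall about 16%.

Since contraction may be uneven, dividing it out is unreliable, and the experiment should keep f near 1. The speed of acidification appears to be what matters. Fill the chamber with just-made PBS containing 10% glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase, stop the flow and seal the ports. Acquire after three to five hours, once a matching chamber approaches pH 3.7.

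The value 0.6 is provisional, so determine f from paired confocal stacks of your own nuclei.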